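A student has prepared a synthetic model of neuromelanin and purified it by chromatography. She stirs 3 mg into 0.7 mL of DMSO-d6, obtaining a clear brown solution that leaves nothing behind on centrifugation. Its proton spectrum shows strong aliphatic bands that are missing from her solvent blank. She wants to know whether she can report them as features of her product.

**1. Assigning every peak missing from the blank is customary, but when does it mislead?**

It misleads when little dissolves, as with natural neuromelanin. Loosely held traces then look prominent, so assignments require repeated extraction of the pellet and diffusion measurements.

**2. Could that enrichment have happened here?**

No. Centrifugation left nothing behind, so the solution represents the whole product, and any trace compound remains a trace.

**3. How should she proceed?**

She should exclude the solvent and water signals, assign the strong bands from her existing spectrum, and report them as usual.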